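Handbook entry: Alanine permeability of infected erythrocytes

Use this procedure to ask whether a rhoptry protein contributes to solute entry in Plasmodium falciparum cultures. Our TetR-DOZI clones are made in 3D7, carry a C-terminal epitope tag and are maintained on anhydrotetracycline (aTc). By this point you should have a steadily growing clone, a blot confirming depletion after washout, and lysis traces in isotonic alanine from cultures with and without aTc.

1. Run unmodified 3D7 beside the clone, stage-matched, with and without aTc. A thriving clone may already transport poorly on aTc because of tagging, selection or incomplete rescue.

2. Convert every trace to P = 1/(lysis half-time), and divide each clone value by its matching 3D7 value. Normalising within the clone would erase any defect common to both arms.

3. If both arms are equally low, record "impaired line, no detectable effect of further depletion". Matching traces alone never establish that normal protein levels are dispensable.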